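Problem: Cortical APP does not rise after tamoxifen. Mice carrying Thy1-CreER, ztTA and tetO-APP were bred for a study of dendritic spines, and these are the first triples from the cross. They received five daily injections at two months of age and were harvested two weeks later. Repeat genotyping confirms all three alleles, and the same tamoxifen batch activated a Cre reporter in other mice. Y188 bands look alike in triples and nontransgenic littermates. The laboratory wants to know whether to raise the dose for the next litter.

Suspect the converter before raising the dose. Although ztTA has a strong promoter and performs well with fluorescent reporters, it can give no detectable transgene when paired with neuronal CreER and tetO-APP. More tamoxifen may only add toxicity, especially in older mice.

1. Reprobe the lysates with human-specific 6E10 beside a known positive sample. If only that sample shows a band, treat the triples as nonexpressing.
2. Normalize each Y188 signal to GAPDH and divide by the nontransgenic mean. Values near 1 agree with no added APP.
3. To locate the fault, test cortical DNA for stop-cassette excision and RNA for tTA transcripts.
4. Rebuild the cross with ROSA-LNL-tTA, which should bring total APP to around two or three times normal.
5. Before expanding, test about four induced heterozygous triples against similar numbers of untreated triples, converter-plus-responder mice, responder-only mice and nontransgenics.

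Why ztTA fails is unknown. The evidence is limited and does not exclude a colony-specific defect, so the line may still work with constitutive Cre or another responder.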